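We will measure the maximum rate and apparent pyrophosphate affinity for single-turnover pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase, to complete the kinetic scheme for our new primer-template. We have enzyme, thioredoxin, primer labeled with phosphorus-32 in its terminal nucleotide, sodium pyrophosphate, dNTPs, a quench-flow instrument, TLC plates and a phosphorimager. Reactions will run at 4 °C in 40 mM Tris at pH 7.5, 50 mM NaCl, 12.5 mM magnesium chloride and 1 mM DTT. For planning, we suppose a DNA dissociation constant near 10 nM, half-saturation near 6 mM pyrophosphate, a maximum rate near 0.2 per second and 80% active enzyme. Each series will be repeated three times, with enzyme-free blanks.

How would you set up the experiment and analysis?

Enzyme excess is easy to achieve here. With 500 nM enzyme, of which 400 nM is active, and 100 nM DNA, about 97% of the DNA should be bound. The fastest half-time is about 3.5 seconds, so mixing is not limiting. Further shortening of the primer is also harmless, because only the first nucleotide removed carries label.

Reincorporation is a real risk, however. Forward synthesis is so efficient that even tens of nanomolar released dNTP could return to the primer at a rate comparable to pyrophosphorolysis. The curves would then describe an approach to equilibrium, with reduced amplitudes and inflated rates. Excess unlabeled nucleotide should make label release effectively irreversible.

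Pyrophosphate solubility is the other difficulty. A conventional titration to five times half-saturation needs 30 mM, far exceeding the magnesium. Chelation and precipitation could then produce a false plateau, and adding magnesium would encourage more precipitate. I cannot say how quickly it would form at 4 °C, and enzyme-free blanks would not expose the kinetic error.

I would preincubate enzyme, a twentyfold excess of thioredoxin and DNA in one syringe with the magnesium, and keep pH-adjusted pyrophosphate magnesium-free in the other. Include with the pyrophosphate the unlabeled dNTP matching the terminal nucleotide, at 20 µM final, provided the next template base does not also call for it. Use final pyrophosphate concentrations of 0.5, 1, 2, 4, 6, 8 and 10 mM, dropping any whose mock mixture clouds within its sampling period. Take about ten points over five half-times, quench with EDTA, and separate dNTP from DNA on PEI-cellulose. Fit the blank-corrected fraction released to single exponentials, then fit the rates to a hyperbola for each of the three series. Since 10 mM gives only about 60% saturation and free magnesium falls across the range, report both constants as apparent and the maximum as extrapolated.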